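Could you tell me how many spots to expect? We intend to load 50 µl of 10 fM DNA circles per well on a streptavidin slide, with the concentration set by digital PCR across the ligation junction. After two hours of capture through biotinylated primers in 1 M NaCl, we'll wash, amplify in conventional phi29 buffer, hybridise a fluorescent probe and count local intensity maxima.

Incomplete ligation, the first thing most people would ask about, is already allowed for by quantifying across the junction. The less secure step is equating a peak of light with a molecule, when that molecule is a long thread synthesised on a solid support. A coiled thread gives one strong peak. A thread draped across the support gives several weak ones, of which a program may accept all, some or none.

You are loading about 300,000 circles and should capture about half. In conventional buffer, though, their products take the draped form, probably because the DNA catches on the coating while it grows. Expect faint, irregular objects and a total well below 150,000, which will shift with your threshold. The splitting doesn't make up for the losses, and the deficit could easily be mistaken for bad capture.

You can get a predictable count by including 15% PEG 4000 while the polymerase works, since each captured circle then yields roughly one bright, round spot. Compaction oligonucleotides are a poor replacement. In every 50 µl of mix, swap 15 µl of water for 50% PEG 4000, and incubate sealed and humidified at 37 °C for two hours. Image three or more fields, and multiply the mean count by well area over field area. Done that way, the total should approach 150,000 per well.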